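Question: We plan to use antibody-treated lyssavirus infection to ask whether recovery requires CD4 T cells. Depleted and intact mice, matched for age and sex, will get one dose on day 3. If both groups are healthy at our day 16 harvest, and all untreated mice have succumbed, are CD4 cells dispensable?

Best answer: Both groups would still be living on borrowed protection. While an outside agent restrains an infection, it can conceal whether the host could ever manage alone.

Your injected antibody may thus mask a need for CD4 cells that emerges only as it decays, and you would wrongly dismiss them.

One dose may just put off disease, even in intact mice with clear scans. Virus can return two to three weeks after treatment. Intact animals can die around ten weeks after infection, and CD4-deficient ones around three months. Experience differs across labs, so test this by following both groups well past day 90, imaging the inoculation site, spine and brain. Add treated mice lacking adaptive immunity to show how much time antibody buys without it. If you try other dosing days, follow each just as long, since the usual advantage of earlier treatment isn't guaranteed.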